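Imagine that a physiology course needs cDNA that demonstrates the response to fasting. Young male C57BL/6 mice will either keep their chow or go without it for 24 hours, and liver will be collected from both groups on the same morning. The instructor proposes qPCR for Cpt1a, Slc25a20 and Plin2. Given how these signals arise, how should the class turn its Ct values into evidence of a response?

Use the three proposed genes, and look for higher expression in the fasted group. During a fast, adipose tissue releases fatty acids, and the liver takes them up. Hepatic PPARα promotes transcription of genes that handle this load: Cpt1a and Slc25a20 support transport into mitochondria, while Plin2 encodes a lipid droplet coat protein. More transcript means that fewer PCR cycles are needed to reach threshold.

The same reasoning can mislead in blood mononuclear cells from such mice. There, Plin2 falls and the other two show no clear induction, so a drop in Srebf1, Insig1 and Scd1 is used for confirmation. Those blood cell results vary among labs and call for checking both panels in paired fed and fasted samples. The class, however, will measure liver, where fasting induction of PPARα targets is well established.

For each sample, subtract the Ct of a stable reference from the target Ct to obtain ΔCt. Subtract the fed mean from the fasted mean to obtain ΔΔCt, and calculate fold change as 2^(−ΔΔCt). Accept values clearly above one as confirmation.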